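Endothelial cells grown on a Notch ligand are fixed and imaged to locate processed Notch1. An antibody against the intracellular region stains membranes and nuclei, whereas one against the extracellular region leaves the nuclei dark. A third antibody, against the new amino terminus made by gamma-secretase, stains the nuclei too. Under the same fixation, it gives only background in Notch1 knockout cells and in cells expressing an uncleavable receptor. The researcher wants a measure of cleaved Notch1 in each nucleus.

Start with what each antibody binds. Let U be receptor that retains its extracellular region and C be released intracellular domain, ignoring short-lived intermediates. After ideal calibration, the intracellular antibody reports U + C. The extracellular antibody reports fU, where f is the fraction of its epitopes that are reachable. Subtraction gives C + (1 − f)U, so concealed epitopes masquerade as cleavage. Anyone relying on those two channels would need to stain cells without detectable C and see whether the difference remained.

This experiment has a third signal, N = kC + b, where k reflects detection efficiency and b is background. There is no U term, because the recognized end exists only after cutting, and the uncleavable receptor confirms that selectivity in fixed cells. The value of f is therefore irrelevant.

Proceed with ordinary quantification. Outline the nuclei, measure mean N at constant, unsaturated settings, and subtract the mean from knockout nuclei. Report N − b as a relative measure of nuclear cleaved Notch1, averaged within each independent culture.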